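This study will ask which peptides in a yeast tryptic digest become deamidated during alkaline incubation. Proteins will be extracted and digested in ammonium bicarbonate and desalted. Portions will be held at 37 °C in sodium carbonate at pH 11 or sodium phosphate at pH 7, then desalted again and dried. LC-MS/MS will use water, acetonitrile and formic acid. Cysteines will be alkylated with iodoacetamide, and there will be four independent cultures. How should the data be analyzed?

Most analysts would begin with a standard database search that allows deamidation and then compare the two treatments. That is the right approach here.

Warm alkaline incubation needs extra care when the base is a trialkylamine. Molar triethylamine or tripropylamine carries enough trace aldehyde to add 26.016 or 40.031 Da to peptides, and calls for a search for that shift and a control in a non-amine base. This workflow uses ammonium bicarbonate, sodium salts and formic acid, so the peptides never meet a trialkylamine. Neither those checks nor an n-propylamine pretreatment is needed.

1. Process both treatments from each culture together, with equal incubation times, and randomize the injection order. This keeps handling and instrument drift from being confused with pH.
2. Search against the yeast proteome and common contaminants with trypsin specificity. Fix carbamidomethylation on cysteine, and allow methionine oxidation, protein N-terminal acetylation, and deamidation of asparagine and glutamine at +0.984 Da.
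3. Filter peptide identifications to a 1% false discovery rate using decoys.
4. Inspect the precursor assignments and retention times of deamidated matches. The first carbon-13 peak of an unmodified peptide lies only about 0.019 Da from the deamidated mass and can be mistaken for it.
5. Integrate both forms of each peptide. Calculate the apparent deamidated fraction as the deamidated area divided by the sum of the deamidated and unmodified areas, including any resolved isomers.
6. Compare the pH 11 and pH 7 fractions within each culture, treating cultures as the replicates and correcting for multiple testing. The neutral portion accounts for deamidation introduced during digestion.

Proceed with the preparation as planned, and report peptides with a consistent, statistically supported increase at pH 11 as susceptible to alkaline deamidation.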